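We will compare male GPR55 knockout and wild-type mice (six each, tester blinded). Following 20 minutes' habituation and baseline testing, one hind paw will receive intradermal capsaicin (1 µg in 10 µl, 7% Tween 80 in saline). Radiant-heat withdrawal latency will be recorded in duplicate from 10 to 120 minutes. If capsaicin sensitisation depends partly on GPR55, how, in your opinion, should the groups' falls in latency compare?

The injection does more than deliver capsaicin, so it is worth considering the vehicle first. The needle injures skin, 10 µl distends a mouse paw, and Tween 80 can irritate tissue and disturb membranes. Both genotypes receive all of these, so a shared effect would add to both falls in latency. To change your answer, it would have to drive both groups to a floor or itself depend strongly on GPR55. This is a conventional capsaicin vehicle and volume, and its effect on heat withdrawal should be small and brief beside that of capsaicin. Vehicle-injected animals would help you assign the absolute fall, but their absence is unlikely to reverse the comparison.

Tween also holds capsaicin in micelles, lowering its free concentration, while capsaicin itself can desensitise the fibres it excites. Neither looks troublesome here. Your solution is roughly 330 µM, far above what TRPV1 needs, and the micelles release drug as they are diluted in tissue. A single 1 µg dose is in the range that produces sensitisation, and starting at 10 minutes avoids most of the initial licking and guarding.

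Finally, 20 minutes on the testing surface is a fairly short habituation for mice, and continued settling could shift latencies after baseline. That would matter only if the drift differed between genotypes by an amount approaching the capsaicin effect, which seems unlikely if you test only when they are still and keep the surface dry and at a steady temperature.

If sensitisation depends partly on GPR55, I would expect latency to fall in both groups, with a smaller fall in the knockouts. The gap should be clearest around peak sensitisation, roughly 10 to 30 minutes after injection, and narrow as both recover over the following hour or so. Compare each mouse's change from its own baseline, and show the raw latencies too, in case the genotypes start at different levels.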